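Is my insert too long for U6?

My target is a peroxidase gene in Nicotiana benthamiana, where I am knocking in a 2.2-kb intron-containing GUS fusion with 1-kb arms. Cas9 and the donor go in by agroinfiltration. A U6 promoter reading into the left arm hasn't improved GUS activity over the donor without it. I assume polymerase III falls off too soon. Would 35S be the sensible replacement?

Best answer: Build a donor with U6 outside the right arm, pointing backward through the insert, before you change promoter class. Placement can make the difference between no benefit and a severalfold one, even with an insert of around 2 kb. Early termination does not disqualify U6, because opening the duplex may not require a full-length RNA.

Keep your two existing donors as comparators, and make sure guide sites flank each complete module, including any promoter. Infiltrate all three with the same Cas9 and guides. Two days later, divide each GUS activity by that of the promoterless donor. Repeat for at least three independent experiments and regenerate from the winner. If you cannot screen, pick the right-end reverse version, since a promoterless donor may give no stable lines at all.

For now, write down your result as "no gain with left-end forward U6." Support for the right end is narrow, and your locus could behave differently. Duplex opening is only a proposed explanation, so include an inactive U6 control if you want to claim that transcription is responsible.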